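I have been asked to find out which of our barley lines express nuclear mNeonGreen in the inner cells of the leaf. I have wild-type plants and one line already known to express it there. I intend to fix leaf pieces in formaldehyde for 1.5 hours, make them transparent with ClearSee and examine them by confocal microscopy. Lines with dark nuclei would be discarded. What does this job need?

First I must image the known positive live, fixed only and cleared, each beside identically treated wild type at matching depth and settings. I will razor-scrape uncleared pieces just before imaging and compare cut edges with centres. In rice leaf mesophyll, nuclear mNeonGreen is barely detectable after fixation and ClearSee, even with scraping or overnight fixation. If barley behaves likewise, I would discard good lines. If signal stays distinct throughout, I will keep my protocol. Otherwise I will try scraping before three hours of fixation, and screen live if that fails.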